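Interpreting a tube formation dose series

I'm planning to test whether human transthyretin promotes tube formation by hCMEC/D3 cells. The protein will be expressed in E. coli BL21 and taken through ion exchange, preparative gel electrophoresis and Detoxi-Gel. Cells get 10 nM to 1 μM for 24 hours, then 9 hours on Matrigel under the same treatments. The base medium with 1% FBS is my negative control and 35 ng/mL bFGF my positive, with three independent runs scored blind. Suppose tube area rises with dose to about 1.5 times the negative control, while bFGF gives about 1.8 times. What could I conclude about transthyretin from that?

My first thought about a protein made in E. coli is whether something bacterial could be stimulating the cells. Endotoxin can promote endothelial tube formation, and its concentration would rise in step with transthyretin, so neither the dose response nor the bFGF control would expose it. How much would it take? At 1 μM tetramer, the cells receive about 55 μg/mL protein. Reaching roughly 1 ng/mL endotoxin, where I would start to take an effect of this size seriously, requires around 200 EU per mg. After ion exchange, preparative electrophoresis and a dedicated polymyxin step, my rough expectation is a few EU per mg or less, giving at most tens of pg/mL. That is unlikely to produce over half the bFGF increment. A bacterial protein is a weaker candidate still, since it would have to follow transthyretin through both separations and be active at trace levels.

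I also wonder whether simply adding protein helps cells kept in low serum. However, 1% FBS already supplies roughly 400 μg/mL, so even the top dose adds only about 15%, which makes a nutritional or carrier effect unconvincing. Transthyretin could act through survival or proliferation during the pretreatment, but seeding equal numbers of viable cells onto Matrigel leaves little room for cell division to explain a 50% gain in nine hours.

Provided the increase holds across the three runs, I would conclude that transthyretin promotes tube formation by hCMEC/D3 cells in a dose-dependent manner under these conditions. Its largest increase over baseline is about 60% of that produced by 35 ng/mL bFGF. An endotoxin value for the batch would be useful to report, but I would not expect it to change this reading. The result supports pro-angiogenic activity in vitro, while leaving the mechanism and any effect on vessels in vivo open.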